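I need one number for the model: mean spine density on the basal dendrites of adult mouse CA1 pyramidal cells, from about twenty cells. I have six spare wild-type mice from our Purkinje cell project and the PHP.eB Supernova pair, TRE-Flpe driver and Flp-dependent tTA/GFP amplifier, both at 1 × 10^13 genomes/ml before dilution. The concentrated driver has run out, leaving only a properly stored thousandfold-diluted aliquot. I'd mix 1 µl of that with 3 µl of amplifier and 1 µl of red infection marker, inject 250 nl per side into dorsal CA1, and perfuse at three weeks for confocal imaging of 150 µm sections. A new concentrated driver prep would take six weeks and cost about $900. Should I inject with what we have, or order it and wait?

A thousandfold dilution sounds crippling, so let me see what you would actually deliver. The aliquot is at 1 × 10^10 genomes/ml, and your mix dilutes it another fivefold, giving 5 × 10^5 driver genomes in 250 nl. The amplifier ends up at 6 × 10^12 genomes/ml, or 1.5 × 10^9 per injection. Only a small fraction of genomes will become active, but you need just twenty usable cells from twelve hippocampi, and you want their dendrites well separated.

Would the cells be too dim for spines? In this system the driver only has to leak enough Flp to switch on the amplifier. Then tTA feeds back to drive strong expression, with GFP coming from the abundant amplifier. Diluting the driver should therefore mainly reduce the number of labelled cells, with much less effect on their brightness. Concentrated driver would risk a thicket of overlapping basal dendrites, so you might well wait six weeks only to dilute the new prep.

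Could the aliquot have lost activity? Dilute virus can adsorb to plastic, but yours was properly stored and nothing suggests a loss. The dependence of PHP.eB on mouse strain concerns crossing the blood-brain barrier, which direct injection bypasses. Three weeks is a normal expression time, and 150 µm sections will cut some dendrites but leave plenty of segments, which is all a density needs. Confocal imaging misses some spines hidden along the optical axis, but new virus would not change that.

What I can't calculate is the number of labelled cells, because the leak rate in CA1 isn't given. Finding out costs you spare mice and three weeks, half the wait for a new prep. The red marker will also distinguish a missed injection from a good one with too few green cells.

Inject with what you have, using the mix as planned, and don't order the prep. I'm fairly confident, roughly 85%, that you will get your twenty bright, separable cells.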